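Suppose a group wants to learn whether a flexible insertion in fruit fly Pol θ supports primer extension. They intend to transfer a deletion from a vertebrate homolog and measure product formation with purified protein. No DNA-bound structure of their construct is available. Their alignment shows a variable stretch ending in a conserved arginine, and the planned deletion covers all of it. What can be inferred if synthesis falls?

The last deleted residue is conserved, so it could be a substrate contact. In a fish Pol θ domain, losing one boundary arginine impairs hairpin extension although the loop body is dispensable. For the fly enzyme, that is a risk to test.

Write activity as A(b, r), where b marks the body and r the arginine, with 1 for present and 0 for absent. The planned comparison is A(1,1) against A(0,0). Both variables change, so either could explain a drop. Switching substrates still changes both, and an impaired enzyme can bind DNA normally.

The missing measurement is A(0,1), obtained by restoring only the arginine. Comparing it with A(0,0) isolates that residue's return, while comparing it with A(1,1) tests the remaining deletion. Also make an interior deletion sparing both edges, and titrate all three against wild type.

Full rescue assigns the defect to the boundary, and partial rescue suggests both may contribute. Without rescue, check folding and delete less. Credit the body only if hinge-sparing deletions and internal point mutations both impair folded protein.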